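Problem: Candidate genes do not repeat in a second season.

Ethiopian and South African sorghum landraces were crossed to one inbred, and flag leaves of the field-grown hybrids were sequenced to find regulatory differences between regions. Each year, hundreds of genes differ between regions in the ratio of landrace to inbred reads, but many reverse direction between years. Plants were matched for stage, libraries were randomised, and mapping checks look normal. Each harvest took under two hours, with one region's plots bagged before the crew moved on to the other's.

Each region was harvested in its own time slot. Alleles can respond unequally to changing light and heat, so even a harvest this short can shift more ratios than ancestry does. Report both seasons' lists as confounded, because adjustment cannot reliably separate groups that never overlap in time.

Resample from adjacent pairs in randomised blocks, alternating regions and noting order, time, crew and position. Using precision weights, fit log2(landrace/inbred) = region + block + crew + cubic of order within crew. Present the gene counts for order and region together, and compare adjusted with unadjusted effects.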